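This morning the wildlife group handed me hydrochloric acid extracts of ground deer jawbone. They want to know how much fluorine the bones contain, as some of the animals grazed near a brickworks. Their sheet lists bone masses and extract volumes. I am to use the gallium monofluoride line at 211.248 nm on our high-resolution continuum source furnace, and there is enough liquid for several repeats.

I am essentially analyzing dissolved calcium phosphate, so vaporization temperature is my biggest decision. Fierce heating sounds right for bone, yet gallium in excess, helped by modifiers, makes GaF readily at 1200–1300 °C. By 1600 °C, calcium takes away something like a fifth of the response, probably as CaF, and phosphate's spectrum adds more spurious signal. Water-based standards would leave both errors in my answer.

I will condition a zirconium-coated platform at 1100 °C with palladium–zirconium modifier (5 µg palladium) and 30 µg gallium. Once it cools, I will add 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate. Pyrolysis stays near 500 °C, since I would lose fluorine above 700 °C.

Then I will map the signal from 1000 to 1600 °C for standards and extracts, and work just beyond its crest, likely at 1300 °C. Support for these figures is slim and my calcium load may be higher, so I need recoveries with and without bone-level calcium and phosphate.

In the spectra, I want the gallium line near 211.20 nm as evidence of excess. Closely packed structure would suggest phosphate. Before subtracting it by least squares, I must check that my reference phosphate is free of fluorine.

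I will dilute toward 0.1 mg/L fluoride, which relieves acid suppression too. Gallium alone may contribute about 0.03 mg/L, so I cannot dilute indefinitely. Recurring blanks will expose carryover.

Unless dilution reaches many thousandfold, each extract gets an equally diluted partner containing an extra 0.1 mg/L, with the total under roughly 0.4 mg/L. Integrated absorbances give c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Overlap survives this calculation, so lingering phosphate structure means more dilution. Bone content is c × dilution factor × extract volume/bone mass.

Last, I will try the fluoride electrode on identically extracted bone, expecting a match only if the fluorine is present as fluoride.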